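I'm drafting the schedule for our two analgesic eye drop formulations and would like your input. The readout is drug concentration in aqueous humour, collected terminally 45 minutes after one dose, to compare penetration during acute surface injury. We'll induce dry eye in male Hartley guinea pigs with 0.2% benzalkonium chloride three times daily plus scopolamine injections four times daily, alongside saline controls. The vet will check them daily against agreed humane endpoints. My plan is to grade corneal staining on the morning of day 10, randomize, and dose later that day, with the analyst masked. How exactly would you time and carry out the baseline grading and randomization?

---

What must the aqueous concentration reflect? It should reflect how each formulation crosses an injured cornea. So I need the injury to persist until dosing, and I need grading to leave both the eye and the assay undisturbed.

Could the model fail to injure these animals? That seems unlikely at this benzalkonium strength, and staining against saline controls would reveal it. Should I grade a day earlier to let the eye settle? No. Corneal epithelium changes quickly, so the score could be stale. Would grading itself alter penetration? Paper strips and topical anaesthetic could, but a small liquid drop needs neither.

What about leftover benzalkonium? It increases permeability, but that is part of your injury. I only need the interval since the last drop to match across animals.

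Does the dye simply disappear? Not entirely. Fluorescein crosses damaged epithelium and can remain in aqueous humour for hours. The worst eyes will take up the most, so interference could pass for greater penetration. Saline controls would not expose that. Is it likely? You haven't named the assay. I see little risk with chromatography and mass spectrometry, and more with a direct optical reading. One bench check settles it.

I am fairly confident that your same day schedule is sound. Give the last benzalkonium drop on the evening of day 9 and keep scopolamine on schedule. From 08:00 on day 10, instil 2 µL of 1% preservative free fluorescein in each awake animal. Have a masked observer grade it under cobalt blue light two minutes later. Rank animals by study eye score within the injured and control groups. Pair neighbours and assign formulations by computer within each pair. Dose four hours after each animal's grading, staggered so that every collection falls at 45 minutes. My one precaution is to confirm beforehand that added fluorescein does not shift the drug measurement.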